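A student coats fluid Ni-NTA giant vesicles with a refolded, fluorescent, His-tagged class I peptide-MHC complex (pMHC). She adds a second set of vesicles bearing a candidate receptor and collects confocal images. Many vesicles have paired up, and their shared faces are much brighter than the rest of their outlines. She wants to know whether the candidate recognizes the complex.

**Do the bright faces establish recognition?**
No. Such pMHC can itself cause adhesion and accumulate between vesicles, despite having no established homophilic role.

**Would CD58 alone be a sufficient negative control?**
No. CD58, like many similarly anchored proteins, stays evenly spread, which says nothing about her pMHC.

**What should she measure first?**
She should image pMHC alone at her working density and calculate R = I(contact) / [I(free A) + I(free B)] from background-subtracted means. Values above 1 indicate self-binding. With that baseline known, she can label the populations differently and assess pMHC–receptor pairs separately.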